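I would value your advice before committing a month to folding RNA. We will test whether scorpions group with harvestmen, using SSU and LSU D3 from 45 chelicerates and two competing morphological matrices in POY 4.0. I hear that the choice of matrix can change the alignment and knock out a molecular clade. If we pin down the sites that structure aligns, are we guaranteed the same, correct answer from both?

No, but under equal costs you can expect better agreement between matrices, and molecular searches should run about nine times faster. Those gains belong to the entire protocol, including its fragment boundaries and helix treatment, so pinning sites may not deserve all the credit. Agreement also does not demonstrate correctness, since structural misalignments stay pinned and costs still influence the tree.

The effort is worthwhile. Hold confidently aligned sites fixed, optimize each ambiguous stretch separately, and run both matrices. Publish the constrained analysis, treating scorpions plus harvestmen as undecided if only one matrix recovers it.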